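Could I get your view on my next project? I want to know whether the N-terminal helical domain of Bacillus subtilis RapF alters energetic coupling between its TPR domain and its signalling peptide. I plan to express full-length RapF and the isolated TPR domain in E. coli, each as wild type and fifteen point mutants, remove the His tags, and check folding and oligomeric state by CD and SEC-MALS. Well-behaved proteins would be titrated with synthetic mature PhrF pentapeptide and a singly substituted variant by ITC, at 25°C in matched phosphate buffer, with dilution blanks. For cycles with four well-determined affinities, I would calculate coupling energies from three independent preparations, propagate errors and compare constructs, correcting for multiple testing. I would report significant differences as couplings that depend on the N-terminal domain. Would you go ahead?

Each coupling energy here measures how much a protein mutation changes the energetic cost of the peptide substitution. Removing the N-terminal domain could alter overall affinity or stability, which at first makes the constructs seem poorly matched. However, each has its own complete cycle, so any constant contribution of truncation to binding free energy drops out before they are compared.

That cancellation could fail if particular mutations partly unfolded the isolated TPR domain or changed its association state. CD and SEC-MALS address those possibilities, and only well-behaved proteins proceed. A subtler concern is that PhrF binding shifts RapF between conformations, so nonadditivity could arise through that equilibrium without direct contact between residues. Yet an influence of the N-terminal domain on that equilibrium is a legitimate part of the question. The proposed claim concerns energetic dependence and does not assert a contact or pathway.

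Peptide concentration deserves thought because mature PhrF lacks aromatic residues, and weighed material includes water and counterions. The two peptides could thus have different concentration errors. Each peptide appears twice in a cycle with opposite signs, though, so a consistent proportional error largely cancels, and fitted stoichiometries would flag large discrepancies. Proton uptake could differ among variants, but phosphate has a small ionisation enthalpy, and the calculation uses affinities measured in the same buffer. Dilution blanks cover injection heats, while tag removal avoids a tag acting differently in the two constructs.

Finally, some combinations may bind too weakly or tightly for reliable fitting. Requiring four well-determined affinities keeps these out of the analysis, and a comparison necessarily needs a usable cycle in both constructs. This may narrow coverage, but it does not invalidate the differences that can be measured.

The project should go ahead as planned. The remaining risk is mainly that some cycles will be unmeasurable or small differences unresolved, and it seems fairly unlikely that significant differences would mislead when reported as couplings that depend on the N-terminal domain.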